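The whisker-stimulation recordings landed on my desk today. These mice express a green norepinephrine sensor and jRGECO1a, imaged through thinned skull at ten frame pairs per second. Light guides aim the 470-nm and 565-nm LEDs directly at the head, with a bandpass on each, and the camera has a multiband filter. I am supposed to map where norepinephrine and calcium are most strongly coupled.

A correlation map would be quick, but I cannot yet say that the red frames contain only jRGECO1a. That 565-nm LED is probably phosphor-converted, with a side peak near 425 nm. Its bandpass might transmit there, and these guides have no dichroic to catch it.

The norepinephrine sensor would then glow in both sets of frames. Even if it hardly responds to norepinephrine under violet light, its fluorescence would still fluctuate with blood volume. Whisker stimulation changes blood volume, so I could find false coupling exactly where I expect the real thing.

I will look up the full LED and filter curves, then mount a 450-nm longpass on the 565-nm source. Since the magnitude is unknown, I need a mouse expressing only the green sensor, imaged both ways. Any loss in its 565-nm frames beyond the longpass's normal attenuation means these sessions must be reacquired.

With clean red frames, I can calibrate C, the ratio of red protein's fluorescence under blue light to that under 565-nm light at our settings. If the contribution is appreciable, I will subtract C × F565 from F470 before computing ΔF/F and making the map.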